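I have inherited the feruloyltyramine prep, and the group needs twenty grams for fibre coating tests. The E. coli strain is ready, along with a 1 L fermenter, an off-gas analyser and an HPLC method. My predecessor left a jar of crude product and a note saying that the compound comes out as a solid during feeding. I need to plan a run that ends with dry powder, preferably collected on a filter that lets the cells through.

My instinct is to tip in some of that jar as seed, since limiting supersaturation normally grows bigger crystals. But what I need is a broth that filters, and here early seeding with either crude or pure solid can clog the filter. It also fails to prevent the respiration dip or raise the titer. Perhaps growth gets spread over many small particles, though that is unconfirmed. The jar stays shut.

First, I will express the enzymes and use defined salts medium at pH 7, which keeps the substrates dissolved. At an OD600 of 50–75 and 22–28 °C, I will feed ferulic acid at about 5 mM/h with 10% excess tyramine. Doubling that rate risks early collapse.

Next, I must leave the overshoot alone. Dissolved product should reach seven to ten times its apparent solubility, nucleate, and sink to about 0.2 mM.

I will follow carbon transfer from off-gas CO2, expecting it to fall by about half and return within five hours or so. If it stays low while substrate accumulates, metabolism is failing. Early on, that calls for a slower feed, and late on, for harvest.

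At each sampling I will assay supernatant and whole broth, dissolving the latter's solids in pH 11 buffer. Total minus dissolved gives me the precipitated amount.

I will book filtration for harvest day, since storage beyond two days at 4 °C makes it much harder. I will pull the broth through 16–40 µm sintered glass under vacuum, wash once or twice with 30–50 mL of 2% HCl, and dry the cake. Then I will check filtrate loss and purity, by mass as well as HPLC peak area.

The case against seeds rests on little evidence, and small doses, sieved seeds and late addition are untested. I will try those only if this fails, judging filtration time and recovery against an unseeded control.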